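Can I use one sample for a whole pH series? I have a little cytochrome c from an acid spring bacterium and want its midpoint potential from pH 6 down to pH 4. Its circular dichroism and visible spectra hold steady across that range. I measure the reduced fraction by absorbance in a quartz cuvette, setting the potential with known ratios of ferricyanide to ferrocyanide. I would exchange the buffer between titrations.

Best answer: The usual approach is to carry one sample through every buffer, and its flaw is that solution spectra cannot vouch for a protein sitting on an electrode. There, acid can inactivate an otherwise stable protein for good, apparently by distorting it on the surface.

Your protein, however, stays dissolved in a cuvette and never meets an electrode. Your spectra therefore describe the very state you are titrating. Go ahead with one sample, and fit each titration to the Nernst equation, using the ferricyanide potential appropriate to that buffer.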